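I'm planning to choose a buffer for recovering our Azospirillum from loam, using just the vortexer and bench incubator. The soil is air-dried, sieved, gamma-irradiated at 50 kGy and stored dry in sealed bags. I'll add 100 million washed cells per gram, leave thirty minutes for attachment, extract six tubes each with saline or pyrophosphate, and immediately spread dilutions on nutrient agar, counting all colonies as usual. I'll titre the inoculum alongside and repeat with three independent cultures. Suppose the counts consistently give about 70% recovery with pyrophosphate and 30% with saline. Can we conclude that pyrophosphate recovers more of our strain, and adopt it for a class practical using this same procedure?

I'm counting every colony on a nonselective medium, so I first need to know whether those colonies are my strain. Untreated loam would contribute plenty of its own bacteria, and pyrophosphate could release more of them by dispersing aggregates. But this soil has had 50 kGy and has stayed dry and sealed, so survivors should be very scarce and have had no chance to regrow. The gap between buffers is 40 million colony-forming units per gram. Even a residual population of ten thousand per gram would be thousands of times too small to explain it.

Could growth produce the gap? Thirty minutes is short for washed Azospirillum to divide, both sets of tubes share that period, and I plate immediately after extraction. Pyrophosphate has no time to act as a nutrient and more than double the count. Toxicity from pyrophosphate would work against the observed advantage, while any loss of viability in saline would be another reason to prefer pyrophosphate.

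Azospirillum can clump, and several cells on one soil particle give a single colony, so some of the advantage might come from better dispersal as well as detachment. That would matter if I were claiming a mechanism. What I need, though, is the buffer that gives more countable units of my strain, and either route serves. An error in the inoculum titre would shift both percentages together and leave their ratio intact. Ordinary plating scatter is also a poor explanation for a more than twofold difference that holds across six tubes per buffer and three independent cultures.

Cells that had lived in soil for weeks might behave differently, but the class will use the same soil preparation and the same short attachment period, so I am not extrapolating.

With those counts, I see little risk of being misled. I can conclude that pyrophosphate recovers more of our strain under this procedure and adopt it for the practical as planned.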